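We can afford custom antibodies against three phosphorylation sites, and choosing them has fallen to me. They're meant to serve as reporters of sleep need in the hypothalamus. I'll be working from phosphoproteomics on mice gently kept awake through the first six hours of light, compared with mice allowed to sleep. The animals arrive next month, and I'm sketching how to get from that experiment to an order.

Simply picking the biggest changes might buy me three hunger reporters. These mice can finish roughly 5% underweight while scarcely eating extra, though in other labs intake can more than double. I'll measure our intake and weights before collecting anything.

Overeating means rationing to control intake and reweighing. Weight loss means trying additional sleepers fasted to match. That control is unproven, and the lost grams may be largely water and gut contents, but it can flag sites that fasting also moves. I'll order antibodies against the best candidates left unflagged.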